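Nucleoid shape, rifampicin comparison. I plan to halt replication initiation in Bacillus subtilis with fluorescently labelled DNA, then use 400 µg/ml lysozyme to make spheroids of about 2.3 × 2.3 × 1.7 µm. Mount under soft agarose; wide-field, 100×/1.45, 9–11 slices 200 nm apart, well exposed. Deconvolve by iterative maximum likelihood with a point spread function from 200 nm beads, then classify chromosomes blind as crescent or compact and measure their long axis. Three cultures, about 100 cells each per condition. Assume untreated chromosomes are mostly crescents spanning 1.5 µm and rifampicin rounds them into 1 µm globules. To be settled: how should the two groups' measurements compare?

The obvious reading is that untreated cells will score mostly as crescents about 1.5 µm long, and rifampicin-treated cells mostly as compact bodies about 1 µm across.

Could deconvolution manufacture that difference? Too many iterations can amplify noise into speckles or break a smooth object into apparent lobes, mainly near the resolution limit and in dim images. With this objective, resolution is roughly 0.2–0.25 µm laterally and 0.5–0.7 µm axially. These chromosomes span about four to seven lateral resolution widths, so their overall outlines should be visible even in the raw slices. The images are well exposed, the point spread function is measured, and both groups pass through the same processing and blind scoring. Reconstruction might alter fine texture or shift an edge slightly, but it has no plausible way to turn a 1 µm globule into a 1.5 µm arc consistently in one group.

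The obvious reading holds. Rifampicin should sharply reduce the crescent fraction and shorten the long axis by about 0.5 µm, or one third. Some crescents seen end-on will score as compact, so the distributions will overlap somewhat. I'll compare crescent fractions and mean lengths by culture, with three replicates per condition, and expect the same clear shift in each.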